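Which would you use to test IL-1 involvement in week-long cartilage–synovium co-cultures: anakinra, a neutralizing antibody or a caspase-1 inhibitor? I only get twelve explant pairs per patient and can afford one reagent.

I'd buy anakinra. It blocks the receptor shared by IL-1α and IL-1β, so one reagent answers your question. An antibody is better only if you need to implicate one isoform, while a caspase-1 inhibitor misses IL-1α activity and also affects IL-18.

Use 10 µg/mL, since it needs a large excess over IL-1. Pretreat both tissues for an hour or two before combining them, and replenish it at each medium change, every two days.

I'd split the twelve into four untreated co-cultures, four with anakinra and four with cartilage alone, which shows whether the synovium is driving any damage. For the first patient, use those last four for 1 ng/mL IL-1β with and without anakinra, if you can borrow some cytokine. Showing that the blockade works makes a negative result believable, and that is a real possibility with osteoarthritic tissue.

Save all the medium and measure GAG release by DMMB as a percentage of the total, including the digested cartilage. Add IL-6 or MMP-3 if you already have the assays, but don't count on collagen loss within a week. Aim for five or six patients, treating each as one replicate.

Synovium is patchy, so trim off the fat, then mince, pool and distribute each patient's tissue by weight. Ask your hospital pharmacy about expired Kineret too, as one syringe would cover the study.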